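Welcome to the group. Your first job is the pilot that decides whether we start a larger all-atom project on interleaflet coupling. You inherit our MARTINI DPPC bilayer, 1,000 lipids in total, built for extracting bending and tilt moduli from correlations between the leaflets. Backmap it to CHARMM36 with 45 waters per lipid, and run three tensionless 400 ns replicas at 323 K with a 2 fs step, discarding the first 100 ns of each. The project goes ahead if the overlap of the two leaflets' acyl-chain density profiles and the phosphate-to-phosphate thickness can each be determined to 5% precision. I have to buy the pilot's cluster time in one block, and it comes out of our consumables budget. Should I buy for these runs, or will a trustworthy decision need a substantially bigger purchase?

The main question is whether 900 ns of retained trajectory contains enough independent samples. At a typical 0.63 nm² per lipid, each leaflet covers about 315 nm², making a square patch roughly 18 nm wide. Its slowest undulations could make a bending modulus expensive to converge, but thickness and chain overlap depend mostly on local packing, which typically relaxes within nanoseconds to tens of nanoseconds in fluid DPPC. Assuming a cautious correlation time of 20 ns gives about 22 independent samples. Whole-patch values would then have to fluctuate by about 11% to miss the target at 95% confidence. Thickness typically fluctuates by around 1% at this size, and overlap, although noisier, also averages over 1,000 lipids.

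Memory of the MARTINI structure is unlikely to change this. Chain conformations and area should relax within the discarded 100 ns, and a single lipid species has no slow demixing to wait for. Unequal leaflet populations would persist, but nothing suggests an asymmetric build. Forty-five waters per lipid provides full hydration.

Ordering towards a gel would slow everything considerably. However, 323 K is about 9 K above the experimental transition and is a standard fluid condition for CHARMM36 DPPC with its recommended nonbonded settings, so this does not justify extra time.

The inherited size does matter for analysis. A wide patch undulates, and profiles binned along the box normal smear the leaflets into each other. That risks inflating the apparent overlap even when the replicas agree closely. Longer runs would not remove this bias, whereas referencing the same saved coordinates to the local membrane surface largely does, at negligible cost.

It is very likely that both quantities will reach 5% precision, with thickness the more certain. Buy for the three runs as specified, and calculate the profiles and thickness relative to the local bilayer midplane.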